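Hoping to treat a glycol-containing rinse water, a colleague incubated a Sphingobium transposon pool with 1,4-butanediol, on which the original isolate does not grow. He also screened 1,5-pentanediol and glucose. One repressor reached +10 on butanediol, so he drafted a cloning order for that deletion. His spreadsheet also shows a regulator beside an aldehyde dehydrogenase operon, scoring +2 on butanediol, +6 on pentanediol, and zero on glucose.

He should expand the order to both single deletions and the double. Against a pool that cannot grow, +10 may represent very feeble growth. The second regulator could be restricting another necessary step, as its pentanediol score and neighboring operon suggest, and single insertions cannot test the combination. Deleting it alone may do nothing, so the double must not depend on that result. Such pairing has limited evidence behind it. He should compare all three with the parent in replicated growth curves on both diols, keeping a single if it does equally well.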